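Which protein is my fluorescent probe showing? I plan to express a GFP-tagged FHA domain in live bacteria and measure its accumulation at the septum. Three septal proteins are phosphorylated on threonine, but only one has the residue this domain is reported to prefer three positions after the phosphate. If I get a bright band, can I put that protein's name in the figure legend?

A matching motif is only a clue. In pneumococcus, an FHA sensor's signal depends on one substrate, residues outside the motif contribute, and swapping motifs weakens recruitment without redirecting it. Assign your own target genetically.

Make three strains, each with one candidate's phosphoacceptor threonines changed to alanine. Confirm by anti-phosphothreonine blot that the other two proteins stay phosphorylated, then image each strain alongside wild type. Expect removal of a dominant site to erase most or all of the band, and the other mutations to change little. Name that required phosphosite in your legend.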